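A hasty reader takes a flat light-scattering trace to mean that an additive has saved a thawed protein. In fact, nearly all of it may have aggregated before recording began, with the additive merely stopping further growth.

Similarly, drug-treated Leishmania parasites can look alive by staining and still fail to regrow, because an intact membrane asks less of a cell than division does. Each signal omits part of what success requires.

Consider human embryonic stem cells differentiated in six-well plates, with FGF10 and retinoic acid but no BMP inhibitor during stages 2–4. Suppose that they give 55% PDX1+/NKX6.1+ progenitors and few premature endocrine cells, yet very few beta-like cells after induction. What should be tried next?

The progenitors were passed on an interim sign, and interim signs exaggerate success when a later requirement fails. Their markers resemble the flat trace or the viability stain, while endocrine yield corresponds to soluble protein or regrowth. Pushing the percentage higher might only add unusable cells.

Under these conditions, intestinal genes can be active in the double-positive cells themselves, a state associated with poor induction. First, therefore, stain for CDX2 and divide triple-positive cells by all double-positive cells. If the share is large, supply 50 ng/mL Noggin continuously in stages 2–4.

Falling CDX2 can itself be a false rescue: 100 nM LDN193189 in stage 2 lowers it too, but does not share Noggin's effect on yield. Repeat the induction alongside the original protocol, and judge by C-peptide+/NKX6.1+ cells.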